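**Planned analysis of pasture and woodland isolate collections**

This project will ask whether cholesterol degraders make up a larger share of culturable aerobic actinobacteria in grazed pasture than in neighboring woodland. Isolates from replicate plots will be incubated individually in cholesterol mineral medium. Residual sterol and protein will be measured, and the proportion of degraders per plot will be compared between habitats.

Before calculating any proportion, we will reassay every initially negative isolate with each of two carriers, tyloxapol and methyl-β-cyclodextrin. Some actinobacteria metabolize cholesterol with only one of these, a difference that is not yet explained. A plain medium can therefore underestimate prevalence. If such strains are commoner in one habitat, it could also create or conceal a habitat difference.

Reassays will use 0.75 mM cholesterol with either 0.1% tyloxapol or 1% cyclodextrin. We will adjust these trial doses downward wherever they hinder growth on a known carbon source. Isolates still lacking activity will then be given an additional organic substrate, both without carrier and with each in turn. Both collections will follow the identical sequence.

All assays will use duplicate cultures, total-culture extraction, and cell-free and sterol-free controls of otherwise equal composition. An isolate will qualify as a metabolizer if removal reproducibly exceeds control losses in any medium. A protein increase alone will not qualify it.

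For each plot, prevalence will equal qualifying isolates divided by isolates tested. We will base the habitat comparison on these final proportions.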